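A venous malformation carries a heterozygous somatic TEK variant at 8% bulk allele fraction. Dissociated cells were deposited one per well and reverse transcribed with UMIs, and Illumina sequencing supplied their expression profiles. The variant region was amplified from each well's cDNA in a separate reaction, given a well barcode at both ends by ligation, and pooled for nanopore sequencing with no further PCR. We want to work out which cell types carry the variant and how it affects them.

Start with what a read must tell us. It reports an allele and a cell of origin. Consensus reduces random errors in the allele, but it cannot repair a wrong link between the two.

In droplet cDNA, molecules from thousands of cells are amplified together, and barcode matching can yield excess mutants. Chimeras and tag errors are plausible, though unproven, explanations. With such data, one establishes carrier types from molecules whose barcode and UMI also appear in the target gene's Illumina reads, keeping barcode-only calls for expression within those types.

Here, amplification finished before the amplicons were pooled. A PCR chimera could therefore join only molecules from the same cell, and a misread well barcode can be caught by its partner at the other end. Requiring Illumina UMI support would mainly discard real molecules, so the ordinary procedure follows.

1. Assign reads to wells, requiring both barcodes to agree and rejecting reads with internal adapters.
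2. Group each well's reads by UMI, merging near-identical UMIs, and form consensuses weighted by base quality.
3. Combine the molecules into a genotype. With consensus error rate e, a particular series of k mutant molecules among n has likelihood e^k × (1 − e)^(n − k) in a reference cell and 0.5^n in a heterozygote with balanced expression. Multiply each by its prior, normalise, and leave ambiguous cells uncalled.
4. Allow for missed alleles. A heterozygote shows only reference molecules with probability 0.5^n, so some reference-only cells are hidden mutants.
5. Check the total. Carriers make up about 2 × 0.08 of cells, so the called fraction should be near 0.16 × mean(1 − 0.5^n), or 8–16%. Since TEK is expressed mainly in endothelium, the genotyped cells may depart considerably from this bulk expectation.
6. Use this single call set both to identify carrier types and to compare expression within them. Types that barely express TEK remain unresolved without DNA genotyping.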